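Why would a good enzyme fail on a real sample? I have been reading about chondroitin sulfate, a sugar chain collected from culture medium by its charge. Nucleic acids get collected too, and inhibit the enzyme that trims the chains for mass spectrometry. A search for fully trimmed products then misses the longer leftovers.

DNA repair assays have a similar trouble. Purified enzymes readily process a little immobilized DNA, yet adding more nuclear extract can give less activity, probably because other proteins cover the substrate. Decoy DNA restores it. In both cases, the wanted material brings company that obstructs the measurement.

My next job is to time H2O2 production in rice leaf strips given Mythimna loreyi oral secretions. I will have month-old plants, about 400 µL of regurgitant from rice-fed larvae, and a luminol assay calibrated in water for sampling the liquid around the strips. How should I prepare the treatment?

Here too, an unrefined mixture ends up in a reaction validated on clean material, where bystanders can depress the reading. Regurgitant corresponds to the extract, and luminol light to the enzyme's product. Crude secretions suppress that light even at 1:500, so I could miss the burst altogether.

The remedy won't transfer, since this looks like quenching by small molecules. It happens that dialysis relieves it and preserves elicitor activity, whereas heat is unlikely to help and dilution weakens both.

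I'll spin out debris, dialyze overnight against several changes of cold water at a 3.5 kDa cut-off, and apply the retained fraction at 1:100, corrected for swelling. After checking recovery of 2 µM H2O2 without tissue, I'll read treated and water-control strips at zero, one, three and five hours.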